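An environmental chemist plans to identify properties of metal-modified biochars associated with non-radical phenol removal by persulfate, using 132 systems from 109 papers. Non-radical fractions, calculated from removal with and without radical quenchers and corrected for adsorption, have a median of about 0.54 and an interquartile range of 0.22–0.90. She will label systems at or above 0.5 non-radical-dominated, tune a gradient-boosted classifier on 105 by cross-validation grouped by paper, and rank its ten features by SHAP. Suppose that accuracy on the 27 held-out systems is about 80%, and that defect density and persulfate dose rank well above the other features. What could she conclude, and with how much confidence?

First we need a baseline. With a median of 0.54, the classes are nearly balanced, so guessing scores a little over 50%. About 22 correct out of 27 gives a rough 95% interval of 62–92%, which is imprecise but better than chance.

Could the cutoff be splitting essentially identical systems? Half the fractions lie below 0.22 or above 0.90, and a rough interpolation puts only about 15% within 0.1 of the threshold. Errors of that size would flip a few labels, mostly weakening the signal, so we have a meaningful contrast to classify.

Could the model be recognizing papers? With 132 systems from 109 papers, most papers supply just one, and tuning is grouped. Some test systems may have a sibling in training, which could flatter the score modestly, but this is unlikely to supply the whole margin over chance.

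Then we ask what the label measures. Quenchers can miss surface-bound radicals, block sites or consume oxidant, and correcting for adsorption doesn't fix that. Such biases could vary with dose or surface properties. To create the ranking outright, though, they would have to move many systems a long way across the threshold, consistently across different protocols. Some distortion is likelier than wholesale invention, especially as defects plausibly support surface electron transfer and dose plausibly shifts the balance between pathways.

We can therefore conclude, with moderate confidence, that these features predict non-radical dominance as defined by quenching, and that defect density and persulfate dose are the model's strongest predictors. Defect density is the leading biochar property, while dose is an operating condition. She needs the signed SHAP values to state the direction of each association, and should put little weight on the order of the lower features. The result makes both good candidates for controlled experiments, without establishing causation or a particular non-radical mechanism.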